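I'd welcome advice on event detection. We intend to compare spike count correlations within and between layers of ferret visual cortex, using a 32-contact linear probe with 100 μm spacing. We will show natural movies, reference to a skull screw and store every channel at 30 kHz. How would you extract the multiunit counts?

Your within-layer pairs will also tend to be your closest pairs. Nearby sensors usually share more background, and thresholding converts that background into matching events, so proximity alone can imitate cooperation. You could thus overstate coupling within layers. This needs testing on your probe, but on macaque arrays it can occur at four times your spacing, after median subtraction and with plausible waveforms.

I would decorrelate the voltages across contacts first. High-pass at 300 Hz, subtract the median, and apply ZCA whitening to locate events over 3σ. Refit the covariance on the unwhitened samples that remain once those are excluded, whiten the complete traces with it, and start detection at −6σ. Contacts this close may share real spikes, and whitening can distort true submillisecond synchrony, so compare both versions across distance. Coincidences within ±0.5 ms that come from background should recede while rates and waveforms largely hold.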